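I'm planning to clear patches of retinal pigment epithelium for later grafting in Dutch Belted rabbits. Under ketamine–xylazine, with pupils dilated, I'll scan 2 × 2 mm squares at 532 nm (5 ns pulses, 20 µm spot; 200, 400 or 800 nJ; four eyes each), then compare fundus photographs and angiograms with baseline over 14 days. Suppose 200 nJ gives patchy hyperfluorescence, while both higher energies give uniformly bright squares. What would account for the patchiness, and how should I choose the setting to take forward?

I'll start with what selective laser treatment relies on. It was developed in pigmented eyes, where melanosomes absorb short pulses and form microbubbles that kill the cells containing them. Dutch Belted rabbits have that pigment. Over a 20 µm spot, your energies give roughly 65, 130 and 255 mJ/cm² before ocular losses, against a rough nanosecond bubble threshold of 50–100 mJ/cm². At 200 nJ, small differences in pigmentation, focus and spot overlap would therefore decide which cells die.

Could the energy also destroy the overlying retina? Heat travels well under a micrometre in 5 ns, and each pulse carries very little, so a burn would require rapid, heavily overlapping pulses. Larger bubbles could injure outer segments or the choriocapillaris, on which the largely avascular rabbit retina depends. That counts somewhat against 800 nJ, but I wouldn't expect substantial retinal destruction just above threshold.

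I also wonder whether bright means cleared. Fluorescein leakage shows a broken barrier, and dead cells can remain in place for a while. Later, poorly pigmented replacement cells can look bright without leaking. Comparing early and late frames will help separate these states, which matter more for timing the graft than for ranking the energies.

I would read the patchiness as incomplete, near-threshold epithelial injury and take 400 nJ forward, because it is the lowest setting that treats the whole square. Going to 800 nJ adds mechanical risk with no demonstrated gain. Before grafting, I'd confirm photoreceptor preservation by OCT or histology, and check sections for epithelial loss over intact Bruch's membrane at the intended grafting time, since host cells begin to move back within days.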